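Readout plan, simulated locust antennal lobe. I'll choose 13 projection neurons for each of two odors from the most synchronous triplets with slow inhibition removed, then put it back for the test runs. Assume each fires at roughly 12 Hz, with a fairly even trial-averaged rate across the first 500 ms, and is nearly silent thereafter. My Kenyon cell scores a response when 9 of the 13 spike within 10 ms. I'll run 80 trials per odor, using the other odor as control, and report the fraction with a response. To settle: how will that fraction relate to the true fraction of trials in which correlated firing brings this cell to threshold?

My detector responds to any nine cells spiking within 10 ms, whatever brought them together. So I need to know what it would report if the neurons kept their rates but fired independently. Could chance coincidences supply much of the response fraction?

At 12 Hz, each cell has about a 0.12 probability of spiking in a given window, so I expect only about 1.6 of the 13 to do so. The binomial probability of nine or more is roughly two in a million. Fifty separate windows in 500 ms give about one in ten thousand per trial, and a sliding window raises that to roughly one in a thousand. The nearly silent remainder adds almost nothing. Across 80 trials, I would expect fewer than about 0.1 chance responses. To get them in even several percent of trials, I would need sustained rates around 20 Hz.

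That steep dependence makes me wonder about a shared onset burst, which could push cells over threshold through rate alone. But the trial-averaged rate is fairly even, so no large burst is available. Oscillatory bunching whose phase varies between trials could hide beneath that average, but that is the correlated firing I want to detect. The other odor would be a weak test of chance if it drove these cells less, so my reassurance comes from the arithmetic.

I also chose the cells without slow inhibition, and restoring it may weaken their synchrony. That could make responses rarer, but it would lower the true and measured fractions together.

I therefore expect the reported fraction to be essentially equal to the true fraction of trials in which correlated firing reaches threshold, with an upward bias of roughly 0.1 percentage point at most. Provided I slide the window and count distinct cells, I can use it without correction. Without correlated firing, I would almost always see zero responses in 80 trials.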